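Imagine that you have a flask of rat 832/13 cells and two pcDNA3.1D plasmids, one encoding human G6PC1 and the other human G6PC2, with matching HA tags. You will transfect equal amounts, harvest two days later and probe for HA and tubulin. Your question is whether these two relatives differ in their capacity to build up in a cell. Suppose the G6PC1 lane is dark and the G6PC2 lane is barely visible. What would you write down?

Many of you would write that G6PC2 is a poorly expressed protein, since everything else was held constant. But holding the vector constant doesn't make it act equally on both inserts. Express this same pair from pJPA5, and G6PC2 gains a lot, G6PC1 gains a little, and the lanes look much alike. You haven't changed a single amino acid.

Why? That remains unsettled. Extra untranslated and linker sequence in pJPA5 may help one insert more, or the vector may simply be stronger while G6PC1 has little room left to rise.

The habit I want you to form is to see two relatives side by side in a second high-expression vector before you blame either protein. Some differences will survive. Mouse G6PC2, for example, still exceeds human G6PC2 in pJPA5.

For our two human enzymes, you already know which vector to choose. Write down "lower from pcDNA3.1D," and move both into pJPA5 with their HA tags intact. Transfect them in parallel, quantify a dilution series against tubulin, and carry those constructs into your next experiment.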